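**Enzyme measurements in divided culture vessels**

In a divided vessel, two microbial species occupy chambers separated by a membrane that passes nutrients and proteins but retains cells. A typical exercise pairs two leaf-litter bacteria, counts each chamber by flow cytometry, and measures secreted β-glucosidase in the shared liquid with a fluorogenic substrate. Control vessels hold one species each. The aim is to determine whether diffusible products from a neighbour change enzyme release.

The customary calculation multiplies each control's fluorescence rate per cell by the corresponding count in the paired vessel. This fails if accumulated enzyme saturates with population size. An expanding population then appears repressed, and a shrinking one appears induced. Precise cytometry cannot remove this bias.

Prepare single-species vessels for both organisms, with final densities bracketing the control and paired counts. Hold volume, starting substrate and incubation time constant. Record initial fluorescence slopes, and establish that they add in combined supernatants after dilution is considered. Enzymes that act synergistically or degrade each other rule out this analysis.

Fit each species to V(n) = un/(K + n), in which u is the limiting rate and K the density at half that rate. Evidence for this shape is limited, so also fit direct proportionality.

Total the curves at paired densities to obtain P, and at control densities to obtain S. Compare S with the summed control readings, which remain a useful benchmark and are adequate when both species stay saturated. Present P − S as the growth effect and the measured rate minus P as the apparent secretion effect, with uncertainties. The latter includes any calibration error.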